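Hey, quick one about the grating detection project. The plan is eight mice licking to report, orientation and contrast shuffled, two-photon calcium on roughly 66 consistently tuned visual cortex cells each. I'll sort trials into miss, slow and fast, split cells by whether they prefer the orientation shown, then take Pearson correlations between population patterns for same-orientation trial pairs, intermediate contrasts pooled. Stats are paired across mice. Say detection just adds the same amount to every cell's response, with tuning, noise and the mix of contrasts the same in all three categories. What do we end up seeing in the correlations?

The starting point is what Pearson correlation does to a pair of trials. Each trial is a vector of responses across cells, and its mean across those cells is subtracted before the comparison. If detection adds the same amount to every cell, that mean rises by exactly the same amount, leaving the centred pattern and its variance unchanged. This holds within both the preferring and non-preferring groups, even if the added amount differs between fast and slow trials.

The main concern is whether the grouping could make detected trials look more alike by itself. Pooling contrasts could do so if hits contained more high-contrast trials, whose tuning stands further above the noise, but the contrast mix is stipulated to be equal. Splitting by preference changes the number of cells and their spread of responses, so the two cell groups can have different correlations. However, the same cells are compared across behavioural categories for each orientation, so this cannot favour hits. Unequal trial counts change the precision of an average pairwise correlation without changing its expected value.

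A second possibility is that scaling each cell by its own standard deviation would turn a uniform addition into a repeatable, cell-specific pattern. That requires a normalization step absent from this plan, so it does not apply when the addition is uniform in the values being correlated.

The expected result is therefore equal correlations for miss, slow and fast trials within each cell group, with paired differences across the eight mice scattered around zero. The common level will probably be positive, because stable differences between cells repeat across trials, and it may differ between preferring and non-preferring cells. Mean responses will rise with detection, but pattern similarity will not. A reliable increase on detected trials would indicate something beyond the uniform addition described.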